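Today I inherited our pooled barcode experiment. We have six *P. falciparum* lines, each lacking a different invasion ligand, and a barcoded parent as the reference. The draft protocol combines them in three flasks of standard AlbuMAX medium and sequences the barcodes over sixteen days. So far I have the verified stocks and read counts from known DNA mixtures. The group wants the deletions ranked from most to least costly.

A barcode pool is still a competition, and its ranking may depend on the supplement. A deletion that looks almost free in AlbuMAX can be severely costly in human serum. Deeper sequencing cannot reveal a cost that the medium never imposes.

I will therefore split one RPMI base, adding 0.5% AlbuMAX II to half and 10% compatible, non-immune serum to the rest. Every line gets two cycles alone in each medium before I pool synchronized rings equally. Both sets of replicate flasks will run together, with matched red cells and fixed supplement lots.

I will sample at pooling and each cycle for eight cycles. Within each flask, I will regress ln(knockout reads/parent reads) on cycle number, using only counts that our standards show to be quantifiable. Minus the slope is that deletion's cost, and the cycle-by-medium interaction tests whether the supplement changes it.

The group will get two rankings. Little is known about which ligands respond this way, so any change in order needs confirming with independent clones, another serum pool and another red cell donor.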